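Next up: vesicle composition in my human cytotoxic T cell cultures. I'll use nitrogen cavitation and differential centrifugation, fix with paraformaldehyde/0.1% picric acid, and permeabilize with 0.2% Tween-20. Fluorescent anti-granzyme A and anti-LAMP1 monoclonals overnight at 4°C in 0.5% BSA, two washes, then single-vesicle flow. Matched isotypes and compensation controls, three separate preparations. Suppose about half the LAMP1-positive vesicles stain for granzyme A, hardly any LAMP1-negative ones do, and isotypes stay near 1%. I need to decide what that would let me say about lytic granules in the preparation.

If I imagine this result misleading me despite clean controls, my first suspect is antibody retained inside fixed vesicles. An overnight incubation followed by two washes could leave some behind, and dense lysosomes might hold more than other vesicles. But a matched isotype is the same size and meets the same matrix, so general trapping should raise its signal too. Near 1% against 50%, within the LAMP1-positive gate, it falls far short. I would need stickiness peculiar to this clone that affects half the lysosomal vesicles while sparing almost everything else. An isotype can't exclude that, but it is much less likely than an established monoclonal finding an abundant protein in its expected compartment.

Next I wonder whether each event is really one vesicle. Pelleting and fixation can produce clumps, and small particles can cross the laser together, neither of which isotypes or compensation would reveal. Yet if granzyme sat in separate vesicles, chance pairing should leave plenty of granzyme-positive, LAMP1-negative events. Their near absence argues against this, provided acquisition isn't triggered on LAMP1 alone, and your LAMP1-negative population indicates that it isn't. Clumping could still shift the percentage somewhat.

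Finally, cavitation could rupture some granules, or Tween could give incomplete access, making true granules look empty. Cavitation is gentle, granzyme is packed on a proteoglycan matrix, and fixation precedes detergent, so I expect at most a moderate undercount. Such losses wouldn't create the association.

I would say that the preparation contains a substantial population of vesicles with the composition of lytic granules, making up about half of the detected LAMP1-positive vesicles, and that detectable granzyme A is almost confined to that compartment. The remainder could be conventional lysosomes, late endosomes or granules with little granzyme A. The fraction describes the recovered preparation, and it doesn't establish killing capacity or the proportion in intact cells.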